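The tip of a hybrid fruit fly's ovary can stay dark after staining for the germ cell protein Vasa, although germ cells are there. They detectably express only the Drosophila simulans version, and the standard antibody recognizes that of Drosophila melanogaster.

Cells can also stop binding antithrombin, a probe for 3-O-sulfated sugars, after one enzyme is deleted, while retaining most of their 3-O-sulfate in structures that it ignores. Both errors come from selective recognition, so repeating the measurement repeats the error.

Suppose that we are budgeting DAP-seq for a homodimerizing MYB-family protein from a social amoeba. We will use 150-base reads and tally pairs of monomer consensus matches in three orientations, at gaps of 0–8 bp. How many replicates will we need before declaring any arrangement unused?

This calculation presumes that one probe can register every class being counted. A class that it cannot register stays near zero at any sample size. Here the search string stands in for the antibody, and closely spaced sites may be the dark cells. More replicates could simply make a false absence convincing.

In certain plant MYBs, one half of a site with a 0–1 bp gap departs so far from the monomer motif that pair counting can miss the predominant dimeric site. The amoeba's protein may or may not behave this way, so fund that check before extra replicates. Run SELEX with full-length protein and long random inserts, and derive matrices spanning the entire site. Test their enrichment over shuffled peaks, and check that changing any altered half's key bases removes most matches. Until then, record empty tight arrangements as unresolved.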